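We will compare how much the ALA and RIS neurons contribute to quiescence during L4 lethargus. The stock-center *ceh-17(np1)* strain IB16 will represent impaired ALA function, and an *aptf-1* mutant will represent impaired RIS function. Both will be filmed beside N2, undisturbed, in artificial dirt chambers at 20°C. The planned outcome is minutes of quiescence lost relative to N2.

Each total reflects both the mutation and its genetic background. IB16's background hides a quiescence deficit that emerges on outcrossing, so ALA could wrongly appear unimportant. The stock carries *fln-2(ot611)*, although that allele is not proven responsible.

We will genotype all strains for *ot611* and backcross IB16 to a wild type lacking it, retaining *np1* and removing *ot611*. Meanwhile, we will test whether longer motion bouts precede longer sleep bouts, a wild-type pattern undetectable in either *ceh-17* background. Only totals from the outcrossed line will enter the comparison with *aptf-1*.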